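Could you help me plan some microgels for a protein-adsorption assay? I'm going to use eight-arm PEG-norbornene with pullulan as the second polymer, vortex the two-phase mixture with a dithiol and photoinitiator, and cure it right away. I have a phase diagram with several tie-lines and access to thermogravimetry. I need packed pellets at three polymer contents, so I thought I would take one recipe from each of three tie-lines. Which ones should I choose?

Find out what controls your pellets before choosing. In vortexed, immediately cured PEG-norbornene and dextran mixtures, pellet polymer content rises linearly with overall PEG and does not track the PEG-rich endpoint. That has not been established with pullulan, but it is a reason to check whether three tie-lines would really give three different products.

1. Prepare a low-PEG and a high-PEG mixture on one tie-line. Prepare a third on another tie-line, matching one of those overall PEG levels.

2. Use the same cross-linker, thiol:norbornene ratio and exposure. Cure each after an equally short delay, as standing can raise content in the dextran system.

3. Wash, swell and pack them identically. Divide each pellet's polymer mass from thermogravimetry by its wet mass.

If the pair sharing overall PEG agree while the pair sharing a tie-line differ, first try interpolating on overall PEG to reach your three targets. If content follows the endpoints, select by tie-line as you intended. If it follows both or neither, check your timing and packing, then choose recipes from a fit to both variables.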